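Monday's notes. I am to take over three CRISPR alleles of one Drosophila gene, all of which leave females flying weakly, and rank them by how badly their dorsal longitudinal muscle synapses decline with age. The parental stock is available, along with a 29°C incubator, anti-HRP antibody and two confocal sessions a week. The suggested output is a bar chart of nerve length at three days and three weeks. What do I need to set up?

Most people would trace the nerves and call the shortest the worst. That could put my alleles in the wrong order. Females of several flight-impaired mutants keep or add nerve on these muscles as they age, even as fewer of their boutons, the terminal swellings, stain for synaptic proteins. Anti-HRP marks the membrane either way. I can't tell in advance whether my alleles do this, since some poor fliers really do lose length.

So I'll pilot two measures on every allele and the parental stock, using at least four females at each age and recording flight before dissection. I'll order anti-Synapsin 3C11 and use it at 1:25 with anti-HRP, for 48 hours at 4°C. All stacks will come from anterior fiber D at one set of settings.

On coded files, I'll trace length and mark boutons with Synapsin switched off, because otherwise I'd overlook the negatives. Then I'll score the percentage positive per fly and compare each allele's change with the parent's.

If length and Synapsin both drop beyond the parent in all three, the length chart is usable. If any allele shows extra Synapsin loss without shortening, I'll rank on markers and add postsynaptic dPak.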